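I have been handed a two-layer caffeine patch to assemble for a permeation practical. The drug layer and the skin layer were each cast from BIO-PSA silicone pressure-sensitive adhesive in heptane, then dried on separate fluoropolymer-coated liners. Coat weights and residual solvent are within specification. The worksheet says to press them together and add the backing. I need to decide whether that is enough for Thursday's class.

The word silicone makes me stop and check which kind I have. A two-part, platinum-cured soft gel can detach from an acrylic matrix if it is cured first and laminated afterward. With those materials, I would dry the acrylic thoroughly and cure the liquid gel on top.

Here, both sheets are the same solvent-borne pressure-sensitive adhesive. They form films by drying and remain able to bond to each other under pressure. I have no gel-to-acrylic joint and no curing reaction to manage, so I will follow the worksheet.

I will bring the exposed faces together from one end and roll out the air as I go. Next I will remove the liner on the drug side, roll on the backing, and leave the sheet overnight before punching patches. The fluoropolymer-coated liner stays on the skin side, because this adhesive can stick stubbornly to ordinary siliconized paper. On Wednesday I will inspect for bubbles, peel a spare from a plate, and check caffeine content as usual.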